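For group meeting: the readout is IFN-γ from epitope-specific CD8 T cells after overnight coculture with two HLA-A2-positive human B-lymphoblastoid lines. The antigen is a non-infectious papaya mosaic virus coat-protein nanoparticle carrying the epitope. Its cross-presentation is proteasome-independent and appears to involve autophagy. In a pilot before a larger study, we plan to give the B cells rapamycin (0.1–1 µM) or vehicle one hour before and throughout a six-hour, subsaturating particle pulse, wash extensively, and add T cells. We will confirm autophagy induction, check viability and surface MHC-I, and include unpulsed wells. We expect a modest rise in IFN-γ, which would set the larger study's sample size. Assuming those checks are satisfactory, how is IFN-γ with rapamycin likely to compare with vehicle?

A rise requires that rapamycin induce autophagy, that extra autophagy put more epitope on HLA-A2, and that the T cells remain equally able to respond. The planned checks establish the first and exclude gross toxicity, altered total MHC-I and antigen-independent stimulation. A subsaturating pulse leaves room for an increase. The second requirement is less certain, because a pathway can involve autophagy without being limited by it, and lymphoblastoid cells already have substantial basal autophagy.

The third rests entirely on the wash. Washing removes rapamycin from the medium, but the drug is lipophilic and binds tightly to abundant intracellular FKBP12. After seven hours of loading, the B cells can carry a reservoir into the coculture and release it overnight beside the T cells. The loading concentration is roughly a hundred to a thousand times the nanomolar level that inhibits mTORC1, so effective carryover of only 0.1–1% could be active. Further rinses would not reliably empty that reservoir.

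Would this affect IFN-γ? Secretion by established effectors is less sensitive to rapamycin than proliferation is, so I would not expect it to disappear. However, even partial inhibition could cancel or reverse a modest gain in presentation. None of the checks would reveal this, since they examine the B cells or unstimulated T cells, and both lines would share the problem.

I therefore expect IFN-γ with rapamycin to be similar to or lower than vehicle, more plausibly somewhat lower, and that result would not argue against a role for autophagy. Before using the pilot to set a sample size, I would include identically treated and washed B cells loaded with a subsaturating dose of the minimal peptide. This bypasses processing, so any benefit to cross-presentation can be judged against the drug's effect on the rest of the assay.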